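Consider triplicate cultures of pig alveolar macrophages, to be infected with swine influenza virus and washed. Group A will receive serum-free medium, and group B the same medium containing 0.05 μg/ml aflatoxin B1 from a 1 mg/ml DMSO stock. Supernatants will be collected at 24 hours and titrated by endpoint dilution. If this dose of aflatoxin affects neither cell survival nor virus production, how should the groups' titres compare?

The titre at 24 hours depends on how many cells were infected and how much infectious virus each released. Both groups are infected and washed before treatment, so they start alike, and we are assuming that aflatoxin changes neither survival nor output.

Group B does also receive DMSO, so it is worth working out how much. Going from 1 mg/ml to 0.05 μg/ml is a 20,000-fold dilution, which leaves 0.005% DMSO. That is twenty times below the 0.1% routinely tolerated in cell culture, and far too little to be expected to shift an influenza titre. Both solvent and aflatoxin are diluted much further during titration, so neither should affect the indicator cells at the endpoint.

What remains is ordinary variation between cultures and the limited precision of endpoint dilution, which can put replicate titres roughly two- to threefold apart without favouring either group. Groups A and B should therefore have the same titre, within experimental error.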